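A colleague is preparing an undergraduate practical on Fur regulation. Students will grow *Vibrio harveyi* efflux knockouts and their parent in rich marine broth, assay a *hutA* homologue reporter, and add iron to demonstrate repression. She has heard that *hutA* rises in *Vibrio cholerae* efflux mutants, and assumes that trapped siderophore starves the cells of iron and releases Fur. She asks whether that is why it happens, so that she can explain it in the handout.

Using one reporter and reversing its rise with iron is the customary demonstration, but here it could credit Fur with another regulator's work. In *V. cholerae* lacking all six RND pumps, during exponential growth in rich medium, *hutA* rises while *irgA*, *tonB1* and *vibF* show no clear change. The rise requires CpxR, which controls an envelope stress response. Deleting *cpxR* abolishes it without altering the wild-type baseline.

She is right that the siderophore is involved, since blocking vibriobactin synthesis turns Cpx off. How it acts is less certain. Retained vibriobactin may remove iron from respiratory proteins. A mild shortage from bound-up iron is also plausible, as chelation can activate Cpx. Neither idea belongs in the handout as fact, and her *V. harveyi* knockouts need not behave like that mutant.

She should prepare the practical as follows.

1. Measure several *V. harveyi* Fur targets, including the *hutA* homologue, in the knockouts and parent in the class broth. Include *cpxP* to monitor Cpx. Agreement among the Fur targets is the most important evidence.
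2. Confirm that each Fur reporter responds to iron limitation, beginning with about 130 µM dipyridyl for one hour.
3. Test any elevated target in the parent, the knockout and a *cpxR* deletion of each. A rise lost with *cpxR* is Cpx-dependent.
4. Stop treating added iron as proof. At 500 µM it shuts off Cpx in the *V. cholerae* mutant, so students would probably see *hutA* fall whichever regulator had raised it.

If several targets rise together, she can have the class investigate iron limitation. If the others respond only to chelator and the lone rise needs *cpxR*, she should present it as Cpx-dependent expression. For the core Fur exercise, she should use the parent with and without dipyridyl, read with several reporters.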